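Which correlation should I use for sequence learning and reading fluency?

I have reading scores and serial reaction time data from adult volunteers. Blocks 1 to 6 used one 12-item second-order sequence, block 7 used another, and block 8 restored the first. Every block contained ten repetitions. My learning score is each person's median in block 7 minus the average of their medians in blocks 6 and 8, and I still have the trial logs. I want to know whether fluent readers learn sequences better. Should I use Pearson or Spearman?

Rebuild the score before choosing. People start adapting to a new repeating sequence within two or three passes, so much of block 7 comes after the worst disruption. They also need time to readjust in block 8, which can raise your baseline. Both effects shrink your score, and a fluent reader who adapts quickly could look like a poor learner.

1. Find each person's median correct reaction time (RT) for every repetition in blocks 6 to 8, and plot the group curve.
2. Use windows chosen before viewing that plot or any correlations. Trials 3 to 26 make a sensible early window, because the first two targets are unpredictable. Trials 97 to 120 give an equally long late window.
3. Compute initial cost = early block 7 median − median of the final repetitions of block 6. If training blocks show rest or warm-up effects, use trials 3 to 26 of block 6 as the baseline.
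4. Compute adaptation = (early − late median in block 7) − (early − late median in block 6). The second term allows for ordinary drift.
5. Score recovery separately, for example as early minus late RT in block 8. If you need that block for drift correction, discard its first three repetitions.
6. Report the whole-block cost too. With comparable baselines, its shortfall from the initial cost estimates the dilution. If the transfer curve is flat, prefer the whole-block score for its precision.
7. Calculate the scores from two halves of each window and correlate them across people. Short windows are noisy, and poor split-half reliability would make a weak association with reading uninformative.

Then relate reading to initial cost and adaptation separately, using Pearson if the relationship is roughly linear without influential outliers.

These windows rest on limited eye-movement evidence, so see whether your curve supports them. Even initial cost is not pure sequence knowledge, because a change can slow people whatever they predicted.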